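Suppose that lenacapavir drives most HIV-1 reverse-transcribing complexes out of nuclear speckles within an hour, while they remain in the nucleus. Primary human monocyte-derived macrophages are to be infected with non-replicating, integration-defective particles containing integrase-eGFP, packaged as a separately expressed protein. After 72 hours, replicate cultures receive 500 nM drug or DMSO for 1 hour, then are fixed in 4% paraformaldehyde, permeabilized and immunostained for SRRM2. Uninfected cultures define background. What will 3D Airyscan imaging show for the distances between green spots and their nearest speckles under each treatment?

The prediction depends on how faithfully the green signal follows the complexes. Integrase-eGFP is packaged into virions, and the fraction outside the capsid largely disperses after fusion. Particles stuck in endosomes or cytoplasm stay green, but a 3D nuclear mask excludes them. The enclosed fraction enters the nucleus and accumulates in speckles, often as clusters of several capsids. No new tag is made in these cells.

The main opportunity for separation comes when lenacapavir damages the capsid, since integrase could then move without viral DNA. Freed molecules would mostly add diffuse background, dimming the spots. To mislead you, most of the punctate label would have to stay behind or travel independently as compact bodies. Some separation is plausible, but integrase is associated with the viral nucleoprotein and capsid remnants, and exposed DNA should generally remain close by over one hour. Some spots may also lack completed DNA, but their capsids are held in speckles by the same drug-sensitive CPSF6 interaction and should move similarly. You would need a DNA label to assign a genome to any individual spot.

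Paraformaldehyde should retain these assemblies through permeabilization, which mainly removes soluble material. At measurement, Airyscan's poorer axial resolution will blur small exits, shrinking the apparent shift without reversing it.

With DMSO, expect most nuclear green spots within SRRM2 speckles, at zero or negative distance from the surface. With lenacapavir, expect most to lie at or beyond the edge, still nuclear, with larger distances, roughly a few hundred nanometres. Use signed distances to the speckle surface, since centre distances also depend on speckle size.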